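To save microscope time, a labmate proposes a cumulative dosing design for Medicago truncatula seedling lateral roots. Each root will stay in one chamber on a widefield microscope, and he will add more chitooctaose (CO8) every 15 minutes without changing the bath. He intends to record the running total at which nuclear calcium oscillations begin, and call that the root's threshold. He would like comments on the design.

Most people would add up the doses as he proposes, but the sum is not what the bath contains. These roots dispose of about half the CO8 in 10 minutes, which is less than one of his intervals. Fragments with at least four sugar units also stimulate roots, so subtracting the missing CO8 would not give the stimulus either.

I would divide the roots into two groups. The first should spend 30 minutes in 1 mM acetazolamide before dosing, with every addition also containing 1 mM drug. The second should have 0.1% DMSO, with solvent matched at every step. Acetazolamide partly protects CO8, and roots given it oscillate sooner and at lower doses. It is possible that some of this is a direct effect on the cells, which is why the solvent group belongs in the same figure.

Because a delayed response could be credited to the next addition, he should confirm each threshold on fresh roots given single doses. I would approve the plan with those changes, reporting both groups in terms of CO8 added.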